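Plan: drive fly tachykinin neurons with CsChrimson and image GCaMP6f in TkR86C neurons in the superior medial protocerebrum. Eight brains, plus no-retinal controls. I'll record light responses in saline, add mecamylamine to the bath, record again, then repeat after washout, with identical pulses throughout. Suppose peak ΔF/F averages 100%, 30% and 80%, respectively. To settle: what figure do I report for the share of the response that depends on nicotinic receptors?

Washout returns to 80% rather than 100%, so rundown or disturbance from changing the bath could account for some loss. However, rundown would not reverse, and the response rebounds from 30% to 80% despite another solution change and more imaging. Even treating the whole shortfall as drift barely moves the estimate. Inhibition is 70% against the initial response, 63% against washout, and 67% against their midpoint of 90%. Residual mecamylamine could equally explain the incomplete recovery.

I'll report that roughly two-thirds to 70% of the peak response depends on mecamylamine-sensitive nicotinic receptors, calculating the reduction within each brain and giving the mean and confidence interval across all eight.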